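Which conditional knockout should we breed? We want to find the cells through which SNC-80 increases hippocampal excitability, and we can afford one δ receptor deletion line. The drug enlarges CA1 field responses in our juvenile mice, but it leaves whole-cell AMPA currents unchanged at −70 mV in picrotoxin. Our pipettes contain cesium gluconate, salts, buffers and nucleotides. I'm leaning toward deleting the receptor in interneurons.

**Best answer:** Repeat the patching with 0.1 mM spermine in the pipette before ordering mice. Your experiments differ in both inhibition and dialysis. Patching can drain the polyamines that hold back calcium-permeable AMPA receptors, roughly doubling the current within ten minutes or so. SNC-80, like tianeptine, appears to release that same restraint, so you may have used up its effect before applying it.

Reports are inconsistent across labs, so test this yourself. Alternate the old and new internals, track amplitudes from the moment of break-in for fifteen minutes, then apply 1 µM SNC-80 for 10–20 minutes with GABA-A and NMDA receptors blocked.

If enhancement appears with spermine, try 0.5 mM GDP-βS in the pipette. Losing the effect would implicate postsynaptic G proteins and favour a pyramidal cell deletion.

Also run your field recordings with and without picrotoxin. If picrotoxin abolishes enhancement and spermine reveals nothing, the interneuron line is reasonable. Repeat that comparison if you move to µ agonists, whose direct action is disputed even where polyamines are undisturbed.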